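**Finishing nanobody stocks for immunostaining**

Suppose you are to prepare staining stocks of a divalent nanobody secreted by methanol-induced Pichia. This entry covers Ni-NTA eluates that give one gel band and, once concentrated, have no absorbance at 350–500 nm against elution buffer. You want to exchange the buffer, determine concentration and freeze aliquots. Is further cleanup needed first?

1. Accept the standard purification. Pichia nanobodies can carry a yellow pigment that gels miss, and those need a 1% LDAO detergent wash on Ni-NTA to remove it. That pigment absorbs near 400 nm, so a concentrated eluate with nothing at 350–500 nm has no detectable pigment to remove.
2. Exchange into storage buffer, because the eluate still contains imidazole.
3. Read absorbance at 280 nm against that buffer and divide by the extinction coefficient and path length to obtain the concentration.
4. Freeze single-use aliquots to avoid repeated thawing.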